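To make the signalling lipid lysophosphatidic acid, biochemists clip a fatty acid from its precursor with a bee venom enzyme. Some product can lose its phosphate too, probably to a contaminating enzyme. If that phosphate carries the radioactive label, the byproduct is invisible and the preparation looks pure.

Geneticists meet a similar difficulty when copying DNA fragments cut out during repair. Primers probably bind internal bases resembling the artificial end tag, and software trims those bases away, suggesting a cut the cell never made. The mechanisms differ, but each procedure manufactures something that passes for the real thing.

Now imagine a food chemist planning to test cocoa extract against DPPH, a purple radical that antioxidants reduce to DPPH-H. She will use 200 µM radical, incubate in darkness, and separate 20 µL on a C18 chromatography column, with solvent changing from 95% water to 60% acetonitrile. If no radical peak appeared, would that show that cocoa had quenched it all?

Between her reaction and her detector lies a process assumed to leave a reactive substance untouched. Wherever that assumption fails, the starting form is undercounted and its derivatives are overcounted. Her separation occupies the place of the digestion or the copying, and its product, DPPH-H, is identical to the one she hopes for. Even an inert extract could look superb.

The missing peak would therefore prove nothing. Water-rich gradients are known to reduce DPPH in transit, and can wipe out five times her concentration.

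The remedy is particular to this assay. She should inject DPPH alone at six concentrations from 0.5 to 3 mM, keeping her gradient and volume, and divide the radical's area at 517 nm by that of DPPH-H at 330 nm. That ratio climbs and then levels off, at about 2 mM in one system. After checking that the detector is not simply saturated, she should work above her own levelling point, starting with 2.5 mM and correspondingly more cocoa.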